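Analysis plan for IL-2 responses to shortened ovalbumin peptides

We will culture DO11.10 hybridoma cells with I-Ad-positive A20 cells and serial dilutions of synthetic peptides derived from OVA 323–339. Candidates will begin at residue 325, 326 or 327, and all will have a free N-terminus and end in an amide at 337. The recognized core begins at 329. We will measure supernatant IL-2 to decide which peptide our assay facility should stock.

The reference will be native 325–337, which retains full activity by keeping four residues before the core, despite containing an overlapping register. The conventional two-residue flank is an unsuitable baseline: starting at 327 sacrifices roughly sevenfold in potency and a third of maximal IL-2. We will fit EC50 and plateau separately for each peptide, without rescaling curves to their own maxima. Equivalence of the 326 start is unproven and will not be assumed. Unless a shorter candidate equals or betters the reference on both measures, we will stock 325–337.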